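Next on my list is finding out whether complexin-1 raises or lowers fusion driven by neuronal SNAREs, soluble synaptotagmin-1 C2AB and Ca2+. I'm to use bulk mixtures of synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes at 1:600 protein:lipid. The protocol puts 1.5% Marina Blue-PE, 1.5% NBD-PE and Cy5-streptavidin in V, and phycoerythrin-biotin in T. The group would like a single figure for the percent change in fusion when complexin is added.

What catches my eye is that my baseline is soluble C2AB with Ca2+, read with the lipid dyes only ever in V. In that reaction, switching all the probes to the other liposomes lowers content mixing and sharply lowers lipid mixing. The denominator of my percent change therefore depends on labeling. I would worry little with Munc18-1, Munc13-1, NSF, αSNAP and Ca2+ together, where the orientations almost coincide. I don't know what complexin does to the gap, so I can't assume it cancels in a ratio.

I'll start by making the protocol's pair and its mirror image, with both dyes and Cy5-streptavidin in T and phycoerythrin-biotin in V. Across those four batches, I'll match size, protein content and probe loading between orientations.

Then I'll run each pair with and without complexin, using 0.25 mM lipid of each population and 5 µM external unlabeled streptavidin against leakage. I'll follow both signals simultaneously, because a change in lipid mixing alone wouldn't show a change in fusion.

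To interpret the lipid amplitudes, I'll measure FRET in both membrane types from 1.5% of each dye down to 0.5%. I expect similar curves, which would eliminate FRET efficiency as the cause. One whole round of fusion at my density reaches only around 20% of the detergent value.

Cutting Cy5-streptavidin from 8 µM to equal the 4 µM phycoerythrin-biotin is no shortcut. There is only a rough indication that it helps the content gap, and I should expect part of that gap and a large lipid gap to stay.

This design won't reveal a true orientation. For any condition where both signals agree within batch scatter and content mixing confirms fusion, one calibrated orientation will do. If the gap holds up after I remake the liposomes, I'll give the group complexin's effect on each signal in each orientation, and call none of those amplitudes the extent of fusion.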